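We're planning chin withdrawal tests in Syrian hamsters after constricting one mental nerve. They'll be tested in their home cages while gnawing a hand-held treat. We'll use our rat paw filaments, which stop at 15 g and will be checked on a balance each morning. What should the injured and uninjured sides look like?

**Best answer:** Worn filaments are the usual concern, but daily weighing covers that.

The range, though, was established on something else, and a test pitched for strong responders records weak ones as absent. Tumour-cell stains validated on bright cells miss most dim ones in just this way.

A gnawing hamster's chin could be your weak responder. If so, both sides will sit at 15 g and you'll wrongly infer that the injury did nothing.

I can't give hamster values. In rats trained to rear and eat from the fingers, chin thresholds average 16–32 g, and the series has to extend to 40 g. Before operating, increase force gradually in a few hamsters, then choose a range enclosing three baselines. Also judge each side against its starting value and sham animals. In rats, the uninjured threshold can climb after surgery, producing a gap easily mistaken for hypersensitivity.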